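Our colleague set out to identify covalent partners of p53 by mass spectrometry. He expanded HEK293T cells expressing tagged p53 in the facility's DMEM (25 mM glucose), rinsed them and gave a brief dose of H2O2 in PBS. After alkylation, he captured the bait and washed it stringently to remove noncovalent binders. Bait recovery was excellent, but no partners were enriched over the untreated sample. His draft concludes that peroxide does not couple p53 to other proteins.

The conclusion is premature because of how the cells were grown. A mass spectrometer, like a blot, can detect a disulfide partner only if the bond survives until alkylation. High-glucose culture can leave almost no peroxide-induced p53 complexes, probably because NADPH keeps the thioredoxin and glutathione systems removing them. A brief transfer to PBS does not overcome this.

He should expand the cells in DMEM with 5.6 mM glucose and deliver the peroxide in that same medium. Since the required adaptation is unknown, he should pilot one night and several days. Matched 25 mM cultures, untreated controls for both media and a 15-minute treatment with about 200 µM diamide will make the outcome interpretable.

Support for the glucose effect amounts to limited blotting in one cell line, so he should check a portion of each pull-down before booking more instrument time. Discrete high-mass p53 bands that vanish on reduction would identify the samples worth analyzing. Whatever partners he finds, the revised draft should state the glucose concentration.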